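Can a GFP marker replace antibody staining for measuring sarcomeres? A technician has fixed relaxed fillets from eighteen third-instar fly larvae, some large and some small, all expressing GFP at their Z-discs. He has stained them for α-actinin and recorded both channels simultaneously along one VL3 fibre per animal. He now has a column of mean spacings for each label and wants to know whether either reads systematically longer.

Most people would first subtract one column from the other and average the differences. Considering what produces each number shows that this is correct.

Sarcomeres lengthen as a larva grows. Over a modest range, a reading is therefore

s = a + bL + t + e,

where a is a constant, L is fibre length, b is the growth slope, t is the effect of the label and e is noise. Subtracting two sets of readings gives

expected difference = Δt + b × ΔL.

The last term causes trouble when the sets come from differently sized animals, as two genotypes may. Growth then gets counted as a genetic effect, and ΔL must be brought near zero by admitting only fibres of one muscle within a common length interval.

Here, both channels show the same fibre at the same instant. Thus ΔL is exactly zero for every pair, however much the larvae vary, and only Δt remains.

Use all eighteen animals. Calculate d = GFP spacing − antibody spacing for each, and report the 95% interval as mean(d) ± 2.11 × SD(d)/√18.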